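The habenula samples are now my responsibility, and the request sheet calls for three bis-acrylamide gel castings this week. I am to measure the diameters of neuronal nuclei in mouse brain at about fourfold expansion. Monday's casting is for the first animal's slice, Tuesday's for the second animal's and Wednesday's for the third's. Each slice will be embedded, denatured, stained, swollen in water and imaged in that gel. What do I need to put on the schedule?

Three castings made me think of the persulfate and TEMED quench, so I should recall what it is for. It belongs between castings when a new gel is formed inside an uncleaved older one. In mouse brain prepared that way, it improves expansion fidelity, going by bench experience and no numerical comparison. It might stop leftover vinyl groups from tying successive networks together, or it might loosen the old gel or tissue ahead of the next round.

My three castings, though, belong to three different animals. Each slice meets monomer once, swells once and goes to the microscope. There is no later network to bond to the first, and no further round for which anything needs loosening. Under either account, the job has no stage at which that treatment would apply.

I will follow the ordinary single-gel protocol on each day: embed, denature, stain and exchange the water until swelling stops. Then I will image the nuclei and divide their diameters by that gel's expansion factor, as usual.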